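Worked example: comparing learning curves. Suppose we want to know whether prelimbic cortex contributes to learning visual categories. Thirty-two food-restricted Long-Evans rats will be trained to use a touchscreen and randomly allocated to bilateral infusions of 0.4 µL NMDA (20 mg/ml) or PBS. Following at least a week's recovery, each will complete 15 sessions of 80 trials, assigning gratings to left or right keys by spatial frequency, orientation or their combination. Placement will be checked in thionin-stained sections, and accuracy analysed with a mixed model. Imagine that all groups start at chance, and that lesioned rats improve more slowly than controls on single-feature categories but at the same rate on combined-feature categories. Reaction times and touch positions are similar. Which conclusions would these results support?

The results would support the conclusion that prelimbic cortex contributes to learning categories defined by a single feature, and that rats can learn the combined-feature categories at a normal rate despite the lesion. This assumes that the sections confirm placement and that the mixed model shows a lesion by category type by session interaction.

Could the lesion simply have made the rats worse at using a touchscreen? A general problem with movement, appetite or vision would have to spare one task while impairing another that uses the same kind of gratings, the same responses and the same reward. Poor perception of spatial frequency or orientation should also hurt the combined task, which requires both. Yet lesioned rats improve on that task as quickly as controls. Their similar reaction times and touch positions also argue against sluggishness, disengagement or clumsy responding. A general performance deficit therefore does not explain this pattern.

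The difference between the tasks suggests what the region contributes. In a single-feature task, the rat benefits from attending to one dimension and ignoring variation in the other. In a combined-feature task, both dimensions are informative, and gradually associating stimuli with responses can suffice. The selective slowing thus fits a role for prelimbic cortex in directing attention to the relevant dimension or forming a simple rule. Because lesioned rats still improve, the region makes this learning more efficient without being indispensable for it.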